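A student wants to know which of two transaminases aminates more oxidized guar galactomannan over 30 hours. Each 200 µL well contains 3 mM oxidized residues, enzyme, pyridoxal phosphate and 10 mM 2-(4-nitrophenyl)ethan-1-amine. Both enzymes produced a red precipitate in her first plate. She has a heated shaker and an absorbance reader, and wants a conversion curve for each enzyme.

**1. How should she incubate the next plate, and why?**

She should seal it tightly with clear adhesive PCR film, take a baseline, and shake it film side down at 37 °C and 600 rpm. With liquid touching the adhesive, the precipitate deposits as a transparent layer. In an upright plate it forms an opaque suspension, giving errors of unknown size and direction.

**2. Should she mix the wells and reseal at each reading?**

No. The film carries the color formed so far, so replacing it makes later readings too low. She should turn the plate upright, average nine positions per well at 440 nm through the original film, and resume inverted shaking.

**3. How does she obtain conversion?**

She reacts 0.1–1.0 mM pyruvate standards to completion in the same way, allowing about 24 hours, and fits a line. Product equals (blank-corrected absorbance − intercept) / slope. Percent conversion of oxidized residues equals 100 × product / 3 mM. Values are quantitative up to 1.0 mM, which here is about 33%.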